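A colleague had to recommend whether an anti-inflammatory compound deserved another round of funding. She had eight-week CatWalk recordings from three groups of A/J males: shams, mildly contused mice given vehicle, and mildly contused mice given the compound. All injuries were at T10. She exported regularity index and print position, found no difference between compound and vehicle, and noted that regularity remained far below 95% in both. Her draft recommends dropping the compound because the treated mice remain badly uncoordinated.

The recommendation should wait, because nothing yet shows that these outcomes register the injury. Expect a healthy A/J mouse to score only around 50% for regularity and to place its paws abnormally. Even a complete cure could leave both numbers unchanged, and 95% is the wrong target.

First establish a deficit by comparing the vehicle group with the shams. Use girdle support, the percentage of analyzed time spent on just the forepaw pair or just the hindpaw pair, with four-paw support as a secondary measure. Injury can change how weight is carried even in an animal whose step order was always erratic. Average three or more uninterrupted runs per mouse, test in both directions, and check against Basso scores.

If those groups separate, test compound against vehicle and ask whether treatment moves support toward sham values. Check with speed adjustment too, since a sluggish mouse keeps more paws down. If they do not separate, these gait data cannot judge the compound.

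These outcomes have a narrow evidence base, so confirm any apparent benefit in fresh animals.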